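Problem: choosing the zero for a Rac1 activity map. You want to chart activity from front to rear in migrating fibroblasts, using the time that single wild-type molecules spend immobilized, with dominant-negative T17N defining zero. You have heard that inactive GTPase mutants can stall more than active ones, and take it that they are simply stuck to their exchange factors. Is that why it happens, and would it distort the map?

Test T17N against resting wild-type before letting it define zero. The effect you heard about occurs with KRAS S17N, which is immobilized more than either normal or oncogenic KRAS in EGF-treated SW48 cells. Laboratories report mixed findings, and Rac1 in fibroblasts may or may not behave that way.

Your explanation is the leading one, but the case for it is circumstantial. S17N binds exchange factors unusually tightly and collects beside SOS1 after stimulation, and SOS1 is trapped roughly twice as much as the effector BRAF. Yet S17N also binds nucleotide poorly, and it might cluster or adhere to other membrane components without any help from SOS1.

Whatever the mechanism, an inflated zero would make active regions look silent and could hide a real signal at the leading edge. Proceed as follows.

1. Express T17N, wild-type and an active mutant such as Q61L at matched levels, with the same tag.
2. Serum-starve the cells and track about 20 per construct.
3. Add your migration stimulus and track again when Rac1 should be responding.
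4. Divide immobilized time by total tracked time in each cell, using identical detection settings throughout.
5. Compare T17N, at both time points, with starved, unstimulated wild-type. This is the deciding comparison, since a clear excess disqualifies T17N as the zero.
6. Check that Q61L and stimulated wild-type lie above resting wild-type, as they should if immobilization reports Rac1 activation.
7. Pull down GTP-bound Rac1 from parallel dishes to confirm that the resting cells have low activity and that the stimulus raises it.

If T17N fails at step 5 while wild-type immobilization follows the pull-down, keep the assay and draw the map relative to starved, unstimulated wild-type.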